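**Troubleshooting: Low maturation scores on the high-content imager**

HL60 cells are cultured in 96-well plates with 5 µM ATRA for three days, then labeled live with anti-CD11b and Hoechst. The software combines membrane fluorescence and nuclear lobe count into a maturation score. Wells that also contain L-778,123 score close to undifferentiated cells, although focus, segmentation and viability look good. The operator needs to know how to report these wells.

**Likely cause:** Continuous L-778,123 lowers both components of this score in cells that are still differentiating. Accurate images can thus give a false verdict.

**Action:** Let granulocytic mRNA decide.

1. Replate untreated, compound-only, ATRA plus vehicle, and ATRA plus compound wells. In extra wells of both ATRA conditions, wash away both agents after 24 hours.
2. Lyse wells on Day 3 for RT-qPCR of ITGAM, ITGB2 and JAML. Subtract a verified stable reference's Ct from each target Ct, then subtract the untreated difference. This gives ΔΔCt, and fold change is 2^(−ΔΔCt).
3. Measure surface CD11b and respiratory burst in parallel washed and unwashed wells.

**Reporting:** Report ongoing differentiation when transcripts track the ATRA control and clearly exceed both controls lacking ATRA. Confirm that staining and burst develop after washout. Remove lobe count from the score, since even washed cells can stay unlobulated. Report a block only if viable cells also fail to induce the transcripts. This behavior is established only for this inhibitor in HL60, so verify other pairings by mRNA.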